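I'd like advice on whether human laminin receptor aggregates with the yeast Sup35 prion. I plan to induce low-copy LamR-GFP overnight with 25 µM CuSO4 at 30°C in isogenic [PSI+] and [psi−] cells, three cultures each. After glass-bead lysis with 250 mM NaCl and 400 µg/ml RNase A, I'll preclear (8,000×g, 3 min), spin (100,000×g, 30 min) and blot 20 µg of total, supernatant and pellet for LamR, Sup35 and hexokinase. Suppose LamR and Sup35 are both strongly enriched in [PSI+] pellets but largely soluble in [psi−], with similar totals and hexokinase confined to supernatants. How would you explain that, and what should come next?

Sup35 moving into the pellet confirms the expected prion states, while soluble hexokinase argues against unbroken cells or general trapping of cytosol. Similar LamR totals make it unlikely that higher expression drove precipitation in one strain.

LamR is also the small-subunit ribosomal protein RPSA, so it could sediment with ribosomes at 100,000×g. To explain this result, however, ribosome binding would have to change from minor to dominant with prion status, despite the salt and RNase treatment. Its solubility in identically handled [psi−] lysates argues strongly against that explanation.

Another possibility is that the GFP tag, or an extension produced by stop-codon readthrough in [PSI+] cells, causes aggregation. GFP is normally soluble, and readthrough generally affects a minority of translation events, so neither is likely to move most of the fusion into the pellet. A GFP-only control and the band size on the blot would provide simple checks.

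The best explanation is that LamR-GFP enters large complexes or aggregates in a [PSI+]-dependent manner, most plausibly through recruitment to Sup35 aggregates. Sharing a pellet does not show that the proteins occupy the same particles, since the prion could also promote separate LamR aggregates by occupying chaperones. Nor does it show that LamR is itself an amyloid or prion.

The next step is to test association by co-immunoprecipitating Sup35 with LamR-GFP, using GFP alone and [psi−] lysates as controls, and to look for colocalization with red-tagged Sup35 expressed at a low level. Curing [PSI+] by growth on a few millimolar guanidine hydrochloride should restore LamR solubility. Finally, semi-denaturing agarose electrophoresis would show whether LamR forms SDS-resistant polymers or is more loosely attached to the aggregates.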